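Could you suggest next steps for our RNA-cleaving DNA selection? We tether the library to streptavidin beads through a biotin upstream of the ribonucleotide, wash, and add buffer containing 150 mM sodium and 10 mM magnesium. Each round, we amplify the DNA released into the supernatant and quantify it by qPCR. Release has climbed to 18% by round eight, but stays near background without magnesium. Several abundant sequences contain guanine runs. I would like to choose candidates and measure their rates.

You can go ahead. Guanine runs and a rising signal deserve suspicion when a selection recovers DNA by its position in a urea gel. There, carried-over salt can fold intact strands so that they travel with the shorter product. You recover DNA by release from beads, so fast migration earns a sequence nothing. You have no need to add desalting and last-minute heating to your rounds.

I would follow the usual plan.

1. Archive part of every pool, and sequence the last few. Group the reads into families and choose abundant or rapidly rising representatives. Keep the guanine-rich ones, since real catalysts can contain such runs.
2. Prepare each candidate with the same biotin, ribonucleotide and flanking regions used during selection.
3. Bind each to beads and wash in magnesium-free buffer until background release is low and steady. Reserve a portion to determine the starting amount bound.
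4. Start the reaction with your selection buffer at the selection temperature. Run a magnesium-free sample and an all-DNA version alongside it. These routine controls test metal dependence and reveal leakage from the beads.
5. Withdraw equal portions of well-mixed suspension at intervals, perhaps from one minute to two hours. Separate the beads promptly and quantify the supernatant against a qPCR standard curve.
6. Divide the amount released by the amount initially bound in that portion, and subtract background. Fit F(t) = A(1 − exp(−kt)), where A is the final fraction released and k is the observed rate constant. Extend the time course if it has not levelled off.
7. Repeat with independent preparations and rank candidates by both rate and final yield.

Finally, characterize your favourites in solution, confirming the expected fragments as you would for any new catalyst, because tethering can alter activity. If they are too slow for your purpose, continue selecting with shorter incubations.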